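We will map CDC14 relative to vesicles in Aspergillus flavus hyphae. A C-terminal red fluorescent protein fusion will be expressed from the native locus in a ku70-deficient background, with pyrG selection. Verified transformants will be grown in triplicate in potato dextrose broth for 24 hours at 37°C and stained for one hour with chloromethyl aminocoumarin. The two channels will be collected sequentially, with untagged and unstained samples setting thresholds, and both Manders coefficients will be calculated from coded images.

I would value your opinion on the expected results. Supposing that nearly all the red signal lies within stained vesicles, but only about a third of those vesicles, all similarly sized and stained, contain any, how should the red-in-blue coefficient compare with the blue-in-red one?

Manders coefficients were developed for confocal images of discrete fluorescent objects, and rely on those objects being resolvable and distinguishable from background. Your hyphae should qualify: this coumarin mainly stains vacuolar compartments, which are usually resolvable, and your controls account for autofluorescence. The coefficients sum intensity, so converting a vesicle count into a signal fraction also requires similar size and brightness, which you have specified. Red confined to a small part of each vesicle would lower the blue-in-red value, but luminal signal should cover much the same pixels as the dye.

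The tag could impair CDC14 or send it to vacuoles for degradation. That bears on whether the pattern represents functional protein, which normal growth and septation would help support, but it cannot change the overlap for the distribution you describe.

Expect red-in-blue to be close to 1 and blue-in-red to be roughly 0.33, about a threefold difference. Nearly all red intensity falls in blue-positive pixels, while only about a third of the vesicular blue intensity falls in red-positive pixels. Together, they indicate that the red signal occupies a subset of the stained compartments.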